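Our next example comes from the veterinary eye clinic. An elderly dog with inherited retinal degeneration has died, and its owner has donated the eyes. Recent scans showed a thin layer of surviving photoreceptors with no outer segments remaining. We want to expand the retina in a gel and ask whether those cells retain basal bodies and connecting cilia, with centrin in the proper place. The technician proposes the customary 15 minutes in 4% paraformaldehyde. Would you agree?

You should. Some of you heard the word dog and remembered the long schedule, three hours at 4% and then twenty-four hours at 2%. Think about what that extra day buys. It helps outer segments hold their shape during expansion, probably by stabilizing all those stacked membranes. Without it, they tear and swell irregularly.

Now recall the scans. This animal had already lost its outer segments in life, so the vulnerable structure is gone. We are looking for basal bodies and connecting cilia, and those come through a short fixation well.

So let the technician give the eyecup its fifteen minutes. We then anchor, cast the gel, denature and expand in the ordinary way. We label acetylated tubulin to find the remaining cilia, and add centrin and CEP290. We measure the gel before and after swelling, anticipating a little over a fourfold increase in diameter. Finally, we ask whether the survivors show the healthy arrangement, with centrin inside the microtubule wall and CEP290 around it, using normal retina prepared identically as our control.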